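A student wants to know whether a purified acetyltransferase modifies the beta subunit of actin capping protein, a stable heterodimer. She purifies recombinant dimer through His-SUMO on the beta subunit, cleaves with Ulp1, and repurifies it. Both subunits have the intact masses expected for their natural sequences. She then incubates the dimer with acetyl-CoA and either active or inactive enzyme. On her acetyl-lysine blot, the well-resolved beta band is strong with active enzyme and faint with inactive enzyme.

**1. When can purifying a subunit through its own tag give a misleading acetylation result?**

The risk arises when the tag is attached during the time that acetylation would occur. A terminal tag, even a short one, can suppress modification without preventing assembly. For a complex modified inside cells, the remedy is to tag a stable partner and examine the untagged target's band.

**2. Does this student need to move her tag to the alpha subunit?**

She does not. Ulp1 removed His-SUMO before the reaction, and the intact masses confirm that nothing extra remains. The enzyme met an untagged dimer, so the purification tag could not have interfered.

**3. How should she analyze the blot?**

She should proceed in the ordinary way, dividing the beta band's acetyl signal by the amount of beta subunit in each lane. The inactive-enzyme reaction accounts for antibody background and nonenzymatic acetylation. A reproducibly higher ratio with active enzyme shows that it acetylates the beta subunit in vitro.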